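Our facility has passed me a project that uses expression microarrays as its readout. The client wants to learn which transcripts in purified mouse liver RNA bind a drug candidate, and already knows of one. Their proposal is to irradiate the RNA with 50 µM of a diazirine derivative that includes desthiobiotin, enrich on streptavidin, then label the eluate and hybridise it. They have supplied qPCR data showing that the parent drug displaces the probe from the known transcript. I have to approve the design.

An array can only report what the beads collected, so it inherits the same capture problem as sequencing. Desthiobiotin or its linker appears to stick weakly to RNA, and irradiation makes the attachment covalent. Many spots could then brighten together, leaving the true partner unremarkable. Displacement from one transcript does not measure that background.

I will ask for a probe with a small terminal alkyne in place of the tag, plus a matching diazirine-alkyne compound without the drug. We will crosslink each, precipitate the RNA, and then click on desthiobiotin azide before capture. The client should budget for losing about half the material. Replicate arrays will compare the drug probe with the drug-free one.

The evidence comes from one bacterial riboswitch and does not include arrays, so I want an RT-qPCR pilot on the known target and two unrelated transcripts. The target should be preferentially recovered and should be the only one that falls with free drug. If the client insists on the original probe, its tagged, drug-free counterpart must first capture little RNA at 50 µM.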